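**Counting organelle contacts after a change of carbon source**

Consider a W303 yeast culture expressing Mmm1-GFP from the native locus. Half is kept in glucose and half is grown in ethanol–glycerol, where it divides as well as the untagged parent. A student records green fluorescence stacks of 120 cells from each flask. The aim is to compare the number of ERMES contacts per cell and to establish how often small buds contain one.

The only label here is on Mmm1, the subunit anchored in the ER. When tagged at its C terminus, it forms additional foci in about a quarter of cells, remote from mitochondria and without detectable partners. Healthy respiratory growth does not rule these out. They may shift the mean by only a few percent, yet a single one can make a bud appear to contain a contact. The present images therefore measure only Mmm1 foci.

Repeat the experiment with endogenous Mdm12 or Mdm34 tagged C-terminally, together with a mitochondrial matrix marker. Section whole cells every 0.2–0.3 µm and accept foci that overlap or border mitochondria in individual slices. Expect five or six per cell in glucose and roughly nine in ethanol–glycerol.

Where Mmm1 must be retained, add the matrix marker and apply the same test to each focus, ideally confirming it with another subunit. Brightness is not a validated substitute. The frequency of stray foci is poorly established across conditions, so state the proportions of excluded foci and affected cells separately for each medium.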